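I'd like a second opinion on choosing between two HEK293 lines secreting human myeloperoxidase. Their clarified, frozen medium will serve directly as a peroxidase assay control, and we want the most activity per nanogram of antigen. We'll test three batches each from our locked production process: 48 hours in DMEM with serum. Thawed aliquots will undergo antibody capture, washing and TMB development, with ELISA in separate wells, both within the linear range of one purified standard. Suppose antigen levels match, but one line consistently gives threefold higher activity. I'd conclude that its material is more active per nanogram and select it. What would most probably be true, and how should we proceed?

I start with what could separate activity from antigen. Myeloperoxidase needs correct folding and covalently attached heme, while an ELISA can count inactive protein too. HEK293 cells mostly secrete the proform rather than the mature neutrophil dimer, but that proform is active when it carries heme. Two lines could therefore plausibly differ threefold in the active fraction they secrete.

Could the medium manufacture the difference? Serum contains ceruloplasmin, which can inhibit myeloperoxidase, along with competing reductants and traces of hemoglobin. Capture and washing should remove most of these, and both lines share the same medium formulation, so a consistent threefold artifact seems unlikely. The antibodies might recognize recombinant proform differently from the purified standard, but that should mainly shift the absolute values for both lines together. Working within the linear range makes saturation an unlikely explanation for the matching antigen levels.

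Then I consider whether the weaker line is simply short of heme, or whether its enzyme loses more activity during 48 hours of culture or on freezing. Those possibilities would matter for a claim about intrinsic catalytic rate, or if production conditions were going to change. Here the process is locked, and thawed medium is itself the product. Any such loss is a real property of the material that will be used, and three batches per line test whether it recurs. Using the medium unwashed may lower the absolute signal, but with matched antigen and the same serum background I see little reason for it to reverse the ranking.

I think it very likely that the higher line really does deliver more activity per nanogram of antigen, probably because more of its protein carries functional heme, although these measurements will not establish the cause. I would run the comparison as planned and select that line.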